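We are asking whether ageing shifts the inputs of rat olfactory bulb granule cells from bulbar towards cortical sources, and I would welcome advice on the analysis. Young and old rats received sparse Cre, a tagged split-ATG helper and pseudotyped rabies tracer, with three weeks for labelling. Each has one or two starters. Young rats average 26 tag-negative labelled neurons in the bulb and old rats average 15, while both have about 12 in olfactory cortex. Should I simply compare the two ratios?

Not yet, because that gap could be background. Even your helper can leak TVA without Cre, allowing direct infection of tag-negative bulb cells in numbers comparable to real inputs.

Add several no-Cre rats at each age, with identical injections, sampling and three-week survival, and confirm that their cortex stays unlabelled. Do not assume that leakage is equal across ages. Within each group, subtract the average control bulb count from the average experimental bulb count, then divide by the unchanged cortical average. Recalculate per rat using its age group's highest control count, and claim an ageing effect only if both analyses support it.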